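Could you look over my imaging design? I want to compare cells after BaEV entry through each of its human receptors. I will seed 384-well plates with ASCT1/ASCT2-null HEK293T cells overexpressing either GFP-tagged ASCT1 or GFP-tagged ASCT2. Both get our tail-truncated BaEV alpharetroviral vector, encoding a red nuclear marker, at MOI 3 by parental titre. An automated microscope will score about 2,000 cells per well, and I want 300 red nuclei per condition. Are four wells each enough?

Your ASCT1 wells have no ASCT2, yet their dose comes from a titre that mostly measures ASCT2 entry. In this system the human ASCT1 route is hundreds of times less efficient. Expect mostly red ASCT2 wells but only about two red nuclei per ASCT1 well.

VSV-G would deliver the marker but remove the entry route you are studying, so run a pilot with BaEV. Give both lines, parental cells and uncomplemented knockouts MOI 0.1, 1 and 3, alongside mock and VSV-G controls. Use larger wells so that you can count at least 100,000 cells per sample by flow on day 3. Compare titres only below saturation.

Also try spinoculation at MOI 3, at 1,200×g and 23 °C for 2 hours. It improves entry several-fold while leaving most of the gap. It raises background too, so subtract the fraction in identically spun knockouts.

Then divide 300 by the corrected fraction and by 2,000. At 0.1%, that means 150 wells. Scaling up is not a proven remedy, so book the full run only if the pilot's number fits your plates and stock.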